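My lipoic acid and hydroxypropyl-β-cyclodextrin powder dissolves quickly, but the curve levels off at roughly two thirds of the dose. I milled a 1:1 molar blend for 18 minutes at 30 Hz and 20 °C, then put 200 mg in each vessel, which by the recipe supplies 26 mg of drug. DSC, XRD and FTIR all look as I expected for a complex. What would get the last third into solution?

That last third may no longer exist. Even short, cooled milling can cost lipoic acid a third or more of its content while the solid-state results look convincing.

Sonicate replicate portions, and an unmilled control, in 1:1 methanol and water. Filter them and assay by HPLC at 215 nm. Replot dissolution against the intact drug actually present in 200 mg. If the plateau now approaches 100%, dissolution was already complete. Weigh future doses by assayed content, and if the loss is large, move to spray-drying or freeze-drying and check that product too.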